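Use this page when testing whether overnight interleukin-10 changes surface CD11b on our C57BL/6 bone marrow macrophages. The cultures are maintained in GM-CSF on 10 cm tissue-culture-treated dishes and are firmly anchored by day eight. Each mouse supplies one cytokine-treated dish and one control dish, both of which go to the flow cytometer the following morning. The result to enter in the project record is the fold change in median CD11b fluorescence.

Fluorescence comes from antibody bound to the CD11b left after detachment. Warm Accutase reduces that signal, possibly unequally between groups, so incubating until cells lift can distort the fold change.

1. Rinse with calcium- and magnesium-free PBS to weaken attachment.
2. Give each dish 4 mL of Accutase for ten minutes, entirely at room temperature, to preserve staining.
3. Draw off loose cells into cold medium containing 10% serum to curb digestion.
4. Gently scrape the rest into cold PBS and pool. Expect many, and never warm or wait for them, because further digestion risks the signal.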